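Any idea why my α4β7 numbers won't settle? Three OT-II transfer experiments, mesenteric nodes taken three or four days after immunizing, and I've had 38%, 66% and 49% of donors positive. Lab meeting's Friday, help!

I'd suspect harvest timing first. α4β7 rises with division while positive cells begin leaving for the gut, so days 3 and 4 aren't interchangeable. That spread is also quite plausible for independent experiments.

You can check three things before Friday:

1. Plot individual mice by experiment and harvest day. If you included a division dye, compare α4β7 within matched divisions. Agreement there points to kinetics, so fix the harvest at one time, such as 72 hours.
2. Regate every run against its own naive host CD4 cells, which are low rather than negative. α4β7 is a continuum, so small gate shifts move percentages a lot. If host memory cell staining varies in step with donors, suspect the stain and standardize antibody lot, concentration and buffer.
3. Compare your records for donor number, OVA and adjuvant batches, and injection problems. At least with i.p. OVA plus poly(I:C), large transfers (50,000 to 200,000 cells rather than 5,000) raise the α4β7+ fraction on day 3, an effect that fades by day 5, so see whether your 66% run got more cells. Missed injections reduce division. Keep live OT-II numbers constant and use single-use aliquots.

For the meeting, show all three experiments separately with their harvest days and donor numbers. If you have a comparison group, show the effect within each run, since it may hold despite the shifting baseline.

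If nothing explains it, run both days side by side with four or five mice each and one donor preparation. Include skin-draining nodes as a low reference.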